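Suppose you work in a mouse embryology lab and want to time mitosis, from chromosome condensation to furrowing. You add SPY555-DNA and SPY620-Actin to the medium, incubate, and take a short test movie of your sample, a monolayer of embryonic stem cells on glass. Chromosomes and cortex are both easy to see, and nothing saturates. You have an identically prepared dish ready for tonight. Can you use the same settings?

Yes, you can. With mouse zygotes, you would stop to think about the zona pellucida, because removing it with acid Tyrode's reportedly makes these dyes label much more strongly, and exposures picked on intact embryos may then saturate. But these are cultured stem cells. They have no zona, so there is nothing to dissolve, and your test dish matches your experimental dish. Stain as usual, keep the settings you tested, and record your movie. As always, check against an unstained dish that the cells keep dividing normally.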